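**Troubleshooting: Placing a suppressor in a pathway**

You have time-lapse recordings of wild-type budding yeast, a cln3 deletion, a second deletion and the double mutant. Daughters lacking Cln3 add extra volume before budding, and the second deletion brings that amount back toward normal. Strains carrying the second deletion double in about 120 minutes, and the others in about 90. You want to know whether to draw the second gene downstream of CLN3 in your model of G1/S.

**Likely cause:** The rescue may reflect growth alone. Equally sized newborns spend nearly the same time in G1 across these growth rates, while log volume gain is rate multiplied by time. A 60-minute G1 in your slow strains yields the same gain as 45 minutes in the fast ones, so an intact delay can look repaired.

**Fix:** Establish suppression in minutes before drawing any arrow.

1. Take 300 daughters per genotype, all born 100 minutes or more before the final frame.
2. For the double mutant and the cln3 single, split the shared part of their central 80% birth-size ranges into ten equally wide bins.
3. Calculate double minus single median G1 duration per bin, and take the mean.
4. Merge the bins' rank-sum P values with Fisher's method, requiring P < 0.001 and a shift exceeding wild-type replicate differences.
5. Compare each mutant with wild type likewise.

**Interpretation:** A shortened G1 supports suppression. Unchanged duration with lower gain gives no support for the arrow. This treats genetic slowing like nutritional slowing, so confirm that wild-type timing persists on a carbon source giving 120-minute doublings.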